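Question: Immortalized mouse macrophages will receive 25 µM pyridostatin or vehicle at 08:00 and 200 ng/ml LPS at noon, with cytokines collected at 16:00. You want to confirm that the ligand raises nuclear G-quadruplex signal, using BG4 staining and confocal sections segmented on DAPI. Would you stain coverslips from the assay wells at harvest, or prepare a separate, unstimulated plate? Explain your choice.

Model answer: BG4 also recognises RNA quadruplexes in the cytoplasm, but measuring within DAPI outlines excludes that signal.

A subtler issue is that a transient structure is being scored after a second treatment. Anything that changes how often a structure forms can conceal its stabilization. In these macrophages, LPS can abolish the BG4 increase, perhaps because the combination shuts down the transcription that lets quadruplexes fold. Simultaneous treatment can thus suppress cytokines while the stain stays flat, and stabilization must then be shown without LPS.

That loss, however, requires LPS to arrive with the ligand or ahead of it. Here pyridostatin has a four-hour start, and an increase established in that order survives later LPS.

I would therefore stain the assay coverslips, which also gives both readouts from the same wells. I would measure intensity per nucleus and look for a pyridostatin-to-vehicle ratio above one in each of three independent experiments.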